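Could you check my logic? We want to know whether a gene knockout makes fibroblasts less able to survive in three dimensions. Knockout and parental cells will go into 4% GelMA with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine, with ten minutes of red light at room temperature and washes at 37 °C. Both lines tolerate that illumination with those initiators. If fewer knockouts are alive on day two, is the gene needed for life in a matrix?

Most people would ask about photodamage from the dye, but you already know that both lines tolerate it. I'm more concerned that your cells reach the test environment by way of an unfinished chemical reaction. Anything toxic that remains after setting gives them a second challenge, and groups that differ in resisting it will seem to differ in how they like their new home.

Your gels can be firm with most of their DMA still unreacted. It harms fibroblasts at room temperature and is especially dangerous at 37 °C, probably because warm cells absorb it faster. A knockout that merely copes badly with chemical stress would give exactly your result, and you would assign the gene the wrong job.

Quick handling won't separate those explanations, because a warm wash heats the gel sooner than it empties it. Cure at 4 °C and stay there for two ten-minute washes, with about 3 mL per 50 µL gel. Renew the medium before anything goes into the incubator. Cold protection has only been shown in one fibroblast line, so first confirm that both of yours tolerate chilling.

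Give the two lines identical time in the cold, and measure stiffness, which prechilling raises in some GelMA recipes. Then score viability on days 0, 1 and 7 beside room-temperature gels, measuring their stiffness too. If the gap narrows with cold processing in mechanically similar gels, suspect sensitivity to DMA.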